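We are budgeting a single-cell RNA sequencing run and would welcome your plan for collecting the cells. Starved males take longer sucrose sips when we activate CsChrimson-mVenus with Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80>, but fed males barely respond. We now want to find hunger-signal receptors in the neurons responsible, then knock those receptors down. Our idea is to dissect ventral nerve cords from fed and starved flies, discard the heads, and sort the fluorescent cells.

The heads you plan to discard may contain the neurons you want. Your intersection can keep expression in a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain cells. Judging only by location, the SEL cells are sugar-responsive ones. Whether they promote feeding is unknown, but for now your phenotype belongs to cord, SEL and PLP cells collectively. Sequencing cords alone could yield a convincing receptor list from the wrong population.

1. Before booking the run, co-stain several brains of this exact genotype for mVenus and serotonin, and count the labeled cells in both clusters.

2. If any are present, remove the brain expression, confirm its loss by imaging, and repeat the starved-fly assay with unlit siblings and illuminated genetic controls. Test a selective SEL driver too, if available.

3. Commit to cords if longer sips persist without brain expression. Include SEL cells if activating them reproduces the effect.

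If collection cannot wait, process brains and cords separately, expecting few labeled cells per brain. Keep candidates from both tissues until behavior distinguishes them.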